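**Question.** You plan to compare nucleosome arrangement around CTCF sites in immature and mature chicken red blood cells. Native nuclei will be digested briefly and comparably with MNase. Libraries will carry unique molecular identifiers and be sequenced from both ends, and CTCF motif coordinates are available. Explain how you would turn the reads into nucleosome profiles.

**Model answer.** PCR duplicates are an obvious worry, but the molecular identifiers allow their removal. The harder problem is that particles must be classified from a single property, protected length. Species that overlap in one property merge, exaggerating the familiar one. Thus a gene therapy vector can look uniform by charge while containing structurally altered particles that emerge only under better separating conditions.

Here the hidden species could be the bound CTCF complex. In mammalian cells, its sites can yield 122–137 bp fragments after light native digestion. A conventional 130–200 bp window may count these as nucleosomes, turning a change in binding into apparent remodelling. Evidence across laboratories is mixed, so chicken cells need their own check.

I would plot length against midpoint distance from the motif in the more strongly bound population, and set the nucleosome minimum above any central cluster. Provisionally, I would profile flanks with 162–188 bp, exclude 138–161 bp, and plot 122–137 bp separately, using identical windows throughout. As central fragments may include fragile nucleosomes, I would assign them only after H3 ChIP at two digestion strengths and CTCF ChIP in both populations.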